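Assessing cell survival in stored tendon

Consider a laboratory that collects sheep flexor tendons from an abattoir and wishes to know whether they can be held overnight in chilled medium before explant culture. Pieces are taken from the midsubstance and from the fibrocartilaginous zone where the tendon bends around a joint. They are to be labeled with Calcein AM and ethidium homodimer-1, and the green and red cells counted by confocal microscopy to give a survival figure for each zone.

Stain freshly dissected tendon from each zone, alongside killed tissue, before judging any stored sample. Dense matrix can leave living cells without calcein signal while ethidium still marks dead ones, probably because Calcein AM penetrates poorly. Small pieces are no safeguard. In the outer annulus of the bovine intervertebral disc, healthy tissue can appear only a few percent viable, compared with about 90% after brief digestion. A killed control cannot expose this, since it should lack green cells anyway.

If both fresh zones exceed roughly 85%, stain directly. Otherwise, incubate 3–5 mm pieces in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C. Follow with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 in serum-free DMEM for 1 hour at 37°C in darkness. Wash twice, image immediately, and express green cells as a percentage of all stained cells.

These conditions rest on limited evidence from bovine discs, so revalidate both controls in tendon. Also compare red counts in digested and undigested killed pieces, because losing dead cells would inflate viability.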